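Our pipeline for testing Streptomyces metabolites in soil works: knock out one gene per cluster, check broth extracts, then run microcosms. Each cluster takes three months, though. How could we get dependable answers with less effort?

I would reverse the order and find out which clusters are active in soil before making any knockouts. Broth is a poor guide to what Streptomyces produces in soil, so you risk spending three months on a cluster that is silent there, or dropping one that is silent only in broth.

1. Run one wild-type microcosm experiment under the conditions you care about, with three or four time points, about four replicates and uninoculated controls. Measure a core gene from each cluster by RT-qPCR against hrdB, using strain-specific primers. RNA-seq is better for many clusters if your strain is abundant enough.
2. Analyze extracts of the same samples by LC-MS, and prioritize clusters that are expressed when the phenotype appears. Don't reject one solely for a missing compound, because soil binds many metabolites.
3. Build mutants for the best three to five in parallel. Target a required step after any stable intermediate that soil or neighbors might supply, since a mutant blocked earlier could test negative in broth yet finish the compound in soil. CRISPR base editing can introduce early stop codons without repair templates and can target several clusters at once. If your present method is reliable, simply batching it may save as much time.
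4. If you expect few clusters to matter, disable them in groups and split only the groups that show an effect. This can also reveal redundant compounds that single knockouts miss.
5. Test the mutants together against shared wild-type and uninoculated controls, using your existing variance data to set replication. Prepare titered frozen spore stocks and one homogenized soil batch, and measure colonization so that poor survival isn't mistaken for a metabolite's effect.
6. Reserve complementation, genome sequencing and detailed chemistry for the hits. Two independent mutants per target are a cheap safeguard during screening. If an early or regulatory knockout shows no effect and the pathway has such an intermediate, feed it in culture. If production returns, test a downstream knockout in soil before dismissing the compound.

Keep mutants in separate microcosms, because in a pooled screen the producers can supply their neighbors and hide the defect. If soil RNA proves difficult, do the first screen in sterilized soil, then confirm the hits in live soil, where competitors may induce additional clusters. Include a cluster you have already characterized to check that the shortcut would have found it.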